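Marker staining is meant to tell stem cell workers whether pancreatic progenitors will make insulin-producing cells. Yet cultures bearing both standard markers can yield very few, possibly because their patterning has shifted toward intestine. Protocols must be judged on final yield.

Likewise, channels cast in a water-softening composite look excellent when peeled from the mold, but lose much of their depth on soaking and sealing. Both inspections come before a demand that the product may fail.

**Exercise**

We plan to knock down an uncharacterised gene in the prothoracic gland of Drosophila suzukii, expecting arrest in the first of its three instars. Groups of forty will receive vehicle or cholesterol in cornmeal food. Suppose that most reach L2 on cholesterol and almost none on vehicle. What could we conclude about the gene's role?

**Solution**

The molt corresponds to the markers and the freshly cast channel, and continued development to cell yield and sealed depth. Rescue may therefore be overestimated, and the gene wrongly assigned to cholesterol supply. In D. melanogaster, broadly weakened ecdysone synthesis allows this same result, probably through residual activity. Suspect that here too.

Conclude only that cholesterol helps, since L2 does not locate the fault. Add 7-dehydrocholesterol, late intermediates and ecdysone, score the furthest stage, and compare L3 fractions with ecdysone's just before controls pupariate. Normal development on cholesterol would implicate supply. A sharp rise between successive compounds would bracket a limiting step, and a gradual one would suggest general weakening.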